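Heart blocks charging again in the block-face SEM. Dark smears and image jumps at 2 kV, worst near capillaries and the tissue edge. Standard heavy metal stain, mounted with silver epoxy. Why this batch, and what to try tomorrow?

My best bet is bare resin. Capillary lumens and the space around the tissue contain almost no metal, so they collect charge and deflect the beam. This batch may simply have more open vessels after perfusion, more interstitial space or a wider resin margin. Poor grounding comes next, then weak staining.

Tomorrow I'll work through these in order:

1. I'll compare a good older block at identical settings. Similar myocyte signal with charging confined to empty spaces points to resin, while dim membranes point to staining. If the old block also misbehaves, I'll check the holder and stage ground.
2. If focal charge compensation is available, I'll aim the nitrogen nozzle at the face and raise the flow until the smears clear. Otherwise, I can try variable pressure at 10 to 30 Pa, accepting some loss of signal and resolution.
3. I'll trim into tissue on all four sides and check that tissue actually touches the silver epoxy, since a film of resin underneath insulates it. Any remount needs a full heat cure to conduct well. Then I'll sputter on 20 to 30 nm of gold, which keeps the sides grounded once cutting starts.
4. I'll halve the beam current, use a dwell of 0.5 to 1 µs and try 1.5 kV, with the largest pixels I can tolerate. Averaging fast frames usually charges less than one slow scan.
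5. I'll frame densely packed myocytes and test 50 cuts at 50 to 70 nm before committing. Jumps during repeated scans without cutting suggest charge, whereas jumps only after cuts suggest debris or a loose block.

Remounting one block tonight would let it cure in time. If charging persists, the fallback is serial sections on silicon wafers, which can also be post-stained. For the next batch, I'll keep pieces under 0.5 mm thick, make fresh thiocarbohydrazide and consider carbon-filled resin, although that helps the margins much more than the lumens.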